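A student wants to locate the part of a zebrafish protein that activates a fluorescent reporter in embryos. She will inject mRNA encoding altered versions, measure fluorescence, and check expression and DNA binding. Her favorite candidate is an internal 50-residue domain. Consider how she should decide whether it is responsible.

1. Why not simply delete the domain?

Large deletions can inactivate intact neighbors while sparing other functions. One adenoviral E1A activity shows this in one cell line's reporter assays, so her protein needs checking.

2. What should she build?

She needs gapless deletions of 10 to 25 residues across the domain and both flanks, plus fragments lacking the domain.

3. What if a small deletion between domains abolishes activation?

She should try same-length scrambled replacements, testing each activity. Survival suggests a spacer. She should finish these tests before naming any region.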